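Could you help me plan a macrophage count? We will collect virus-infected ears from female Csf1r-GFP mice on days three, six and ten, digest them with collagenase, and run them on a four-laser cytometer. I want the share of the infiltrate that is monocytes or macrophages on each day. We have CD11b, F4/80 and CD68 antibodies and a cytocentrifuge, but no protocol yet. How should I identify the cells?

You will be naming cells with markers that earned their reputation in other surroundings. A marker is exclusive only among the cells it was tested against, so a new tissue state can bring in others that carry it and swell the count. When rat fat stromal cells are reprogrammed toward myelin-forming cells, for example, several standard markers of success are already present in the starting cells.

In infected ears, the extra population is Ly6G+ and probably not monocyte-derived. These cells can be GFP+, F4/80+, CD68+ and mononuclear all at once, so everything on your shelf could agree on the wrong name. They also accumulate after monocytes, predominating beyond day seven. Your first count would be slightly high, and your last could misassign the largest population.

Order antibodies to Ly6C and Ly6G, choosing clone 1A8, since anti-Gr-1 binds both antigens. Gate CD11b+ singlets lacking CD19, CD90 and NK1.1. Separate Ly6C+Ly6G− from Ly6C+Ly6G+ cells, then read the macrophage markers within each against fluorescence-minus-one controls. Check doubtful populations in separate CX3CR1 reporter mice. Report the Ly6G− share as an upper bound on monocytes and macrophages, because it can include dendritic cells and eosinophils.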